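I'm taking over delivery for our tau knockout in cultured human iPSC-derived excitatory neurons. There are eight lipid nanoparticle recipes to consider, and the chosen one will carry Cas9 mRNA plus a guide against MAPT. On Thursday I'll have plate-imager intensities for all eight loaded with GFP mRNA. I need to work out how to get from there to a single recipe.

Most people would keep the greenest wells and move on. Doing that could cost me my best editor, since in these neurons a recipe with several times the glow can deliver under half the editing. Thursday's images will just tell me about delivery and visible harm. The faint recipes stay in, and all eight get Cas9 mRNA with one modified MAPT guide at an identical total RNA dose. After two weeks I'll assess survival and sequence everything together. Among recipes the cells tolerate, I'll go with the highest editing.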